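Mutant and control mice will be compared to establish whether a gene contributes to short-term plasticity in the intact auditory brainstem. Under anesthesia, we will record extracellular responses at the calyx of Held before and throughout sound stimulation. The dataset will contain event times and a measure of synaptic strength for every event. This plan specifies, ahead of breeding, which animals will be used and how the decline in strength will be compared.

Spontaneous rate will govern both breeding and analysis. Animals will be young adult C57BL/6J littermates with confirmed hearing. The tempting 129S2 × C57BL/6J cross is about twice as active in silence and shows little sound-evoked decline, probably owing to existing tonic depression. For each cell, we will divide late-sound strength by baseline strength. Genotypes will be tested within two strata, with cells below 20 Hz primary and the remainder secondary, because pooling blunts differences. Since strain data are sparse, an initial plot of control ratios against spontaneous rate will check these assumptions.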